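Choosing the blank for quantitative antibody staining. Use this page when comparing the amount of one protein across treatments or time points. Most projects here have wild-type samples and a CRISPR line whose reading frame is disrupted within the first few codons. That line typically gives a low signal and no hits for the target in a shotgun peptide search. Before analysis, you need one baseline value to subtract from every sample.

1. Choose a verified, transcript-free gene deletion as the blank. Early frameshifts can leave up to about a tenth of normal protein, so subtracting them can understate every sample. That estimate is thinly supported, so measure your own.
2. Make no exception for missing peptides or numerous intervening out-of-frame ATGs, because neither excludes low expression.
3. Process all genotypes in one batch, below saturation, so that intensities are comparable. Leakage equals (frameshift − deletion)/(wild type − deletion).
4. Lacking a deletion, subtract a control without primary antibody, because the frameshift line's remaining signal may be protein.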